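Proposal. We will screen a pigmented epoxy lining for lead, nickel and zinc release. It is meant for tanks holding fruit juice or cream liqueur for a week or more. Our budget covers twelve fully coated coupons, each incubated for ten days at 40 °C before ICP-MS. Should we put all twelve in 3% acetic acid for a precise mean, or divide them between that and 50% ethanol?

Review. The first design spends everything on one exposure, trusting it to be the most demanding. Replication narrows scatter, but can't reveal material that the chosen solvent leaves behind, and a mixture of resin, pigments and additives may yield different things to different solvents. Twelve acid coupons could thus give a precise underestimate for the liqueur, and a mistaken approval.

For rubbers and other elastomers, acid sometimes misses the worst case badly. Ethanol at 50% can extract enough extra lead or nickel to overturn a clear pass, possibly by way of organic additives. Whether a rigid epoxy behaves likewise is an open question, which the divided design should answer for your lining. Assign six coupons to each liquid, at 2 mL per cm², with matching blanks. Acid stays because it may well release more zinc. Average within each liquid, and hold the higher mean for each element against its limit.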